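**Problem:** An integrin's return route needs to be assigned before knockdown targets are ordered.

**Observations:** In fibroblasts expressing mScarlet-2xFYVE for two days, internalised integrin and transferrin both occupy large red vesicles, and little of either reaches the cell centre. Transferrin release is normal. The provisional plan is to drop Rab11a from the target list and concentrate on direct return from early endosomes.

**Usual first attempt:** Most people repeat the analysis in dimmer cells and accept the route if it looks the same. However, lower expression can also prevent central transferrin accumulation.

**Likely cause:** The marker sequesters PI3P, imitating Vps34 inhibition and dispersing the Rab11a compartment. Transferrin release continues normally and gives no warning. The integrin may appear to bypass a destination that the marker has removed.

**Remedy:**

1. Repeat the integrin localisation in probe-free cells, identifying early endosomes by EEA1 staining after fixation. Choose your targets from this experiment.
2. In parallel, give transferrin for 45 minutes to probe-expressing, untransfected, tag-only and non-binding double C215S cells.
3. Stain Rab11a and γ-tubulin, and image the full cell depth. Look for a centrosomal Rab11a cluster and calculate the fraction of transferrin signal overlapping Rab11a, normally around 40%.
4. If only the binding probe removes the cluster and overlap, discard route assignments made with it.

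**Caution:** The probe evidence is mainly qualitative and concerns transferrin. Keep Rab11a as a candidate until you have tested the integrin itself.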